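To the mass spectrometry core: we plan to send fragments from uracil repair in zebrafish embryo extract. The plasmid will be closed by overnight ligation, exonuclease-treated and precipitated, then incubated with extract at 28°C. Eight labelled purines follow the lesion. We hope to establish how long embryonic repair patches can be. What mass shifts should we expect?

Each fully ¹³C/¹⁵N-labelled purine replaced costs about 15 Da, but the number replaced may depend on how you present the DNA. When preparation supplies just one structural form, its constraints can be mistaken for those of the enzymes.

Your circles will be relaxed, so we suspect that small shifts could dominate and understate what embryos can do. We cannot predict the size of that bias, which is large in frog egg extract and modest in human cell extract.

In Xenopus, ligated plasmid largely masks patches over 2 nt, yet they form about two-thirds of products after supercoiling, probably through changes in protein assembly. Please send paired samples. Treat half the plasmid with gyrase and ATP for three hours at 37°C, mock-treat the rest, repurify, and verify topology on a chloroquine gel before repair. If zebrafish behaves similarly, the supercoiled sample should lose more label.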